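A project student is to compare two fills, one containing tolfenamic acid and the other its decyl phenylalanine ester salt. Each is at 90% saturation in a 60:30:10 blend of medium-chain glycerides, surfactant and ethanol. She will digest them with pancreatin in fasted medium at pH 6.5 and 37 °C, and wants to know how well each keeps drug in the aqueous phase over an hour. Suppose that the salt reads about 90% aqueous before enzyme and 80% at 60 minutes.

Question 1. Could she conclude that the salt stays at least 80% aqueous?

No. Those readings describe only two moments. In this blend, both forms disperse well but move into a dense oil and some precipitate within minutes of enzyme addition. With the salt, most of the drug has returned to the aqueous phase by an hour, so its final reading conceals a much lower one. She should not assume a matching rebound for the free acid, whose recovery, if any, is smaller and supported by mixed evidence.

Question 2. What procedure would answer her question?

Above all, she needs early samples. For each fill, she should run replicate digestions and withdraw aliquots just before enzyme and at 5, 15 and 60 minutes. She should inhibit lipase immediately, so that each aliquot represents its stated time, and centrifuge them identically, for example at 9,800 g for 15 minutes at 37 °C. The dense oil collects just above the pellet and must stay out of the aqueous sample. She then assays the drug and multiplies each concentration by its dilution factor. If the 5- or 15-minute value lies clearly below both the pre-enzyme and final values, endpoint sampling misses a trough. She should compare the fills on their lowest measured values as well as their final ones.

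Question 3. If later work allows only three samples per run, which should she keep?

She should keep the pre-enzyme sample, one early sample and the final sample. The first shows how well the fill disperses, the second looks for the rapid loss, and the third shows any recovery. About 5 minutes is the early time to try first, although the true minimum may lie elsewhere. She should check it against her four-point profiles, and write whichever early time gives the lower concentration into her protocol for that fill.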